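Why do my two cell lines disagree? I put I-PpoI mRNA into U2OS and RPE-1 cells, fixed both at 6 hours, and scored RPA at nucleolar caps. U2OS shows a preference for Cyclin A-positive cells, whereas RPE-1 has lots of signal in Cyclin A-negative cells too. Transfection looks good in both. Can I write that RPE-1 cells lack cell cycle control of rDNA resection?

Not yet, because 6 hours is late enough to hide that control. Nucleolar RPA initially appears almost entirely in S/G2, and G1 joins in from around hour four. The late G1 signal can be more obvious in untransformed epithelial cells, so your lines might agree earlier on. Evidence across lines is thin, so check each yourself.

Repeat with fixations at 0, 1, 2, 4 and 6 hours. If you can afford just one, take 2 hours, when most nucleoli already have caps. Include foci inside nucleoli, since scoring only caps misses early events.

Make sure both Cyclin A groups have similar early γH2AX, set your RPA cutoff with catalytically dead I-PpoI, and graph the percentage of damaged cells above it in each group. Validate the readout with CtIP knockdown and phospho-RPA2 Ser4/Ser8 staining.

If S/G2 leads and G1 follows, your RPE-1 cells do restrict prompt resection by stage. Present the delayed G1 response as its own finding, with ongoing recutting as one possible explanation.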